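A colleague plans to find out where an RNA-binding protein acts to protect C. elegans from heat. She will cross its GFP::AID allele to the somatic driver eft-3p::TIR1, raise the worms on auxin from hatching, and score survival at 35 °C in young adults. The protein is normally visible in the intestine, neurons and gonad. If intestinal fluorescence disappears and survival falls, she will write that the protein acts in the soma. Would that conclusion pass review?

It would not pass yet. With prolonged auxin, this driver can strip a tagged protein from the germ line too, so poor survival could reflect loss in either place. Results differ between labs, and her target may behave differently, so she needs her own measurement. She should quantify germ-cell GFP with and without auxin, at the assay's dose, duration and stage, alongside tagged worms lacking TIR1. If the signal holds, she can report it and claim somatic action. Otherwise, she should wait until another driver or a shorter exposure reproduces the defect while measurably sparing germ cells.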